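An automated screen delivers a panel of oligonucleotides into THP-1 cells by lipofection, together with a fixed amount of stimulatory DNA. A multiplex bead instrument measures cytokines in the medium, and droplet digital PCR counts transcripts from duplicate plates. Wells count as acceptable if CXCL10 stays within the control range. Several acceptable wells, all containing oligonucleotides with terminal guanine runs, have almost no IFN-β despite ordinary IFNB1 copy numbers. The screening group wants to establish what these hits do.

Droplets count transcripts, whereas beads report accumulated protein. For gene i, the two are linked approximately by P_i = M_i × T_i × S_i, where M is mRNA abundance, T is translation per transcript, and S is the fraction exported and detected.

Accepting wells on CXCL10 assumes that its T tracks that of other genes. In monocytes transfected with G-rich DNA, this can fail badly: overall translation and viability fall and interferon nearly disappears, while CXCL10 continues to be made. Neither instrument observes T, so it needs its own measurement.

1. Scale up each hit with the stimulus. Include untreated cells and stimulated cells given an equal mass of a control with thymines replacing the terminal guanines. Measure viability and test several batches.
2. At about eight hours, add 100 µg/ml cycloheximide to hold ribosomes in place. Separate cytosolic lysates on 10–50% sucrose gradients, recording absorbance at 254 nm. Transcripts carrying more ribosomes sediment farther, so shrinking polysome peaks indicate global shutdown.
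3. Collect four fractions and add equal foreign RNA to each before extraction. Target and spike suffer similar losses, so their ratio corrects for recovery.
4. For each transcript and fraction, calculate q = target copies / spike copies. With RT-qPCR, use q = 2^(Ct_spike − Ct_target). Divide each q by that transcript's sum across fractions.
5. Compare distributions with the control. IFNB1 shifting lighter while CXCL10 shifts heavier indicates selective escape. Follow endogenous transcripts, because plasmid reporters can miss it.
6. Check alternatives by measuring interferon in lysates, with brefeldin A as a retention control, and by complexing the two DNAs separately to test delivery.

Without gradients, pulse with 1 µg/ml puromycin for ten minutes at about six hours, then immunoblot for puromycin against total protein. This tests only global translation. If translation is normal, pursue secretion, protein stability and bead assay interference.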